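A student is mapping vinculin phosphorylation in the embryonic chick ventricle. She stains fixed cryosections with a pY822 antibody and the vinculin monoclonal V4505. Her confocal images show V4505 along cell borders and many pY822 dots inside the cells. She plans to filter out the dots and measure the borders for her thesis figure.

Question 1: Must real pY822 coincide with V4505?

No. In developing mouse heart, V4505 misses genuine cytoplasmic pY822 puncta, possibly because of altered conformation. Filtering could erase her main signal.

Question 2: How can she tell whether this holds in chick?

She should check that phosphatase removes the dots and a second phospho-antibody reproduces them. A non-phosphorylatable mutant would be stronger evidence.

Question 3: How should she localize validated signal?

She should outline whole myocytes using alpha-actinin and junctions using N-cadherin, subtract background, and divide mean junctional by mean cytoplasmic pY822 intensity.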